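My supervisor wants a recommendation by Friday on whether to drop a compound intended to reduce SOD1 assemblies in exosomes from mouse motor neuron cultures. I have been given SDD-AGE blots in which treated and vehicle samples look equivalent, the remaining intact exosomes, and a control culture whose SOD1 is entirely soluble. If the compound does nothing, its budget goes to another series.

Every sample met SDS before sizing, so I could be missing a change in small oligomers. Before recommending anything, I will match intact exosomes for SOD1 in PBS, cross-link with 0.005% glutaraldehyde (15 minutes, 37°C), quench with Tris, and compare oligomer fractions by SDS-PAGE and immunoblotting. SOD1 is naturally dimeric, so I will adjust the dose until soluble lysate shows nothing larger. I also need that control culture's exosomes, which may smear even when its lysate does not. Otherwise I might mistake background for surviving aggregates and reject a useful compound.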